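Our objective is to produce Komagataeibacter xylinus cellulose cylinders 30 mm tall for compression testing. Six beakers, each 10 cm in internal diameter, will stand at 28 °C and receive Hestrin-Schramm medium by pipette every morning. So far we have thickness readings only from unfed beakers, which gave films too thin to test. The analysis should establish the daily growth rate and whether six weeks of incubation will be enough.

The endpoint is 30 mm of continuous material. A free pellicle grows heavy enough for even small feeds to cover it, and a separate one then starts overhead, so total height could describe a loose pile.

Five beakers will have woven stainless mesh of 1 mm aperture hung rigidly from the rim, with inoculated medium filled just to the mesh. The cellulose must form within the openings to be held. It only lies on top of 0.2 mm mesh, and 2 mm mesh grips enough to increase harvest losses. The sixth beaker will have no mesh, to show what anchoring contributes.

Once pellicles form, all beakers will receive 7.9 mL daily, calculated as 0.1 times the area of 78.5 square centimetres. Any liquid gap will prompt an attachment check, followed by a smaller feed if pooling persists.

We will fit daily thickness against time for each beaker. The expected slope is a little below 1 mm per day, which leaves little slack in six weeks. After peeling and washing, a vertical cut will decide acceptance: bonded bands pass, and sliding layers fail.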